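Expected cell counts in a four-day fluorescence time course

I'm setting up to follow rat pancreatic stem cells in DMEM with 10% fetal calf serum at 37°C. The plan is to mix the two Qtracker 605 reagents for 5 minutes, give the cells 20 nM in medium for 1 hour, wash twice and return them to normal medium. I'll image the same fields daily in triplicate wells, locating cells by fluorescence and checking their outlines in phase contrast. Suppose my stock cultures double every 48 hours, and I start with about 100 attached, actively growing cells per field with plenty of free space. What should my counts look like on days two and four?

Qtracker labeling was established largely on robust, adherent mammalian cell lines. It relies on cells taking up peptide-coated dots, tolerating them in vesicles and passing them to daughters without diluting them too quickly. Adherent rat pancreatic stem cells growing in serum should share these properties, and their 48-hour cycle favors label retention.

Toxicity is conceivable because the dots contain cadmium. However, the core is enclosed in a shell and coating, exposure lasts only an hour at 20 nM, and free material is washed away. Daily imaging adds little light stress. Reducing the day-four count by a quarter would require the doubling time to lengthen to about 60 hours, a substantial effect that is unlikely from this brief labeling.

Dilution could instead make cells disappear from a fluorescence count. Four days allows only two divisions, leaving roughly a quarter of the initial label per cell on average. Unequal inheritance will make some daughters dimmer, but the dots are bright and photostable, and the phase-contrast check should reveal faint cells and separate neighbors. Substantial undercounting is more a concern after many further divisions.

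With attached, cycling cells and ample space, the expected counts are about 200 per field on day two and 400 on day four, following 100 × 2^(t/48) with t in hours. Individual fields will vary as cells divide and wander across their edges, but the average should follow the stock growth rate, and the plan can proceed as described.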